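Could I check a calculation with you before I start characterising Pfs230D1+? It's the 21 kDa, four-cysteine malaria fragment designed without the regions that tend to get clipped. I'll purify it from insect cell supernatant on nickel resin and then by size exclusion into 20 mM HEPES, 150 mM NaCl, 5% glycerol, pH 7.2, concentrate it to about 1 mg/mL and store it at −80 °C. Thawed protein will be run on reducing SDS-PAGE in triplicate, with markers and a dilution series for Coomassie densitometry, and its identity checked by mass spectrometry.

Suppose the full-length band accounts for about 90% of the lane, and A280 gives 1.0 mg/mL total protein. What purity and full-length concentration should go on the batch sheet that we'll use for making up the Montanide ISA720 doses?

The calculation multiplies total protein by the full-length fraction, so the question is whether either measurement misrepresents this preparation.

A280 depends on the extinction coefficient, and a small fragment can differ considerably from the default of one absorbance unit per mg/mL. I take your 1.0 mg/mL to use the coefficient for the tagged sequence and a matched blank. Your buffer absorbs very little at 280 nm, and size exclusion removes the imidazole. Impurities may absorb or stain differently, but at about a tenth of the material they should shift the result by only a few percent, provided you use the linear part of your dilution series.

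A reducing gel also collapses disulfide-linked dimers and misfolded forms into the main band. With four cysteines these are possible, but size exclusion should remove most oligomers, and your figure describes chain length without claiming correct folding. Small terminal clips could likewise hide in that band, although removing the susceptible regions makes substantial clipping unlikely, and an intact mass would reveal it.

I would record purity as approximately 90% by reducing SDS-PAGE with Coomassie densitometry, total protein as 1.0 mg/mL by A280, and full-length Pfs230D1+ as approximately 0.9 mg/mL. Use 0.9 mg/mL for ISA720 doses specified as full-length antigen, so that each 10 µg needs about 11.1 µL of thawed stock before emulsification.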